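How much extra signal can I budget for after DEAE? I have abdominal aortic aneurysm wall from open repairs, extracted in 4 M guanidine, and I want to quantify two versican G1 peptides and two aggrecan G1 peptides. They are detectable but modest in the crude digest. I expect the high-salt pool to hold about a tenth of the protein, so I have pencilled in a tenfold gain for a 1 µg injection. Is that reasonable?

Budget for a loss, and keep those four peptides in the crude digest.

At equal loading and similar response, the gain is about f/p, where f is the share of molecules containing your peptide that reach the pool and p is the share of total protein that does. You have assumed f = 1. In aneurysm wall, however, much G1 sits on cleaved fragments without glycosaminoglycans, which wash off at lower salt. With p = 0.10, a hypothetical f of 0.06 leaves you 60% of your present signal.

The pool also remains a complex mixture, with proteoglycans as a class up only around threefold. Within versican and aggrecan, G1 drops and G3 tends to increase, and neither change need show in protein-level output.

This rests on limited untargeted data, so try a few specimens first. Digest extract, early peak and high-salt pool identically and compare each peptide. Blot them too: versikine mainly in the extract and early peak, with large versican and decorin in the pool, means the column is working properly.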